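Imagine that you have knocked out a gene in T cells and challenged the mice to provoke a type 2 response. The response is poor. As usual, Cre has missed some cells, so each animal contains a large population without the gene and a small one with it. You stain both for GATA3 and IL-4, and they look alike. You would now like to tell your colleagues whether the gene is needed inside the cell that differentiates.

Ask yourself where the inducing signal comes from. IL-4 raises GATA3, and GATA3 promotes more IL-4, which reaches neighboring cells. Disable most of the contributors, and even a perfectly normal cell may never get going. One population could be failing for lack of the gene and the other for lack of cytokine.

So first compare the escapers with cells from separate control mice given the same challenge. If the escapers respond normally, they are useful controls. If they are impaired too, the similarity settles nothing.

Second, and this is the deciding step, build mixed bone marrow chimeras. Irradiate CD45.1 hosts and give them equal parts CD45.1/CD45.2 control and CD45.2 mutant marrow. Your gene-sufficient fraction is 1 − md, where m is the mutant share and d is deletion efficiency. At 80% deletion, you move from one competent cell in five to three in five. Wait eight weeks or longer, then challenge.

Third, gate live single CD4 T cells, separate the donors and exclude the host. Stain for the targeted protein if you can, since escapers soften the mutant phenotype.

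Fourth, measure each donor's GATA3+ IL-4+ frequency. Add the GATA3-high to GATA3-low ratio for differentiation, and IL-4 within each gate for output.

Fifth, make sure the control donor responds strongly, ideally against chimeras given only control marrow. If it does not, use less mutant marrow.

Finally, compare donors with a test paired by mouse. Mutants that fail beside successful controls have an intrinsic defect. Two normal responses point to the environment, and two poor responses leave the question open.

Could you just polarize cells in a dish? The IL-4 you add might bypass the very requirement you are seeking.

The evidence for this masking is limited, and IL-4 shortage is inferred rather than directly shown. Genotype your sorted escapers, because some may have lost an allele or merely retained old protein.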